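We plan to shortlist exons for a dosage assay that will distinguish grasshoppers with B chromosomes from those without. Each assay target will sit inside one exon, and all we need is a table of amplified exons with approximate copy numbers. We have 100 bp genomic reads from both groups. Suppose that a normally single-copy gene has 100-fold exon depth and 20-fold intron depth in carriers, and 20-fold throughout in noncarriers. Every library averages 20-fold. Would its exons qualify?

Most people would start with a normalized depth ratio, and that is the right tool here. A gain seen only in exons becomes a problem when it is used to claim that the copies have no introns, since complete duplicates can look the same in short reads. Your table makes no claim about structure, and a target inside one exon is present in either kind of copy.

Divide each exon's depth by that sample's genome-wide mean. Then divide the carrier value by the noncarrier value to get R, and estimate the extra copies at a single-copy diploid locus as 2R − 2. Wherever the noncarrier's scaled coverage falls below 1, use twice the carrier's scaled coverage as the estimate instead.

Keep exons with R of at least 3. This removes simple duplications and passes over anything with fewer than four extra copies, which suits an assay that needs a large difference.

Your example has scaled values of 5 and 1, so R is 5. Put those exons on the shortlist with about eight extra copies.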